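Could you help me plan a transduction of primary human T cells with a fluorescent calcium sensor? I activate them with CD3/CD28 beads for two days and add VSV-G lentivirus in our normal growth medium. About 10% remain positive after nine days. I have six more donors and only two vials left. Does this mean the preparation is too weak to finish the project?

Writing off the preparation would blame the vector for a loss that may come from the medium. At about 0.8 centipoise (cP), growth medium can be too thin for efficient transduction, and extra vector compensates poorly.

For NK cells receiving BaEV lentivirus, thickening to 3 cP gives roughly five to eight times the transduction without apparent harm. The envelope seems to need its receptor, and activated T cells do express the one for VSV-G. Evidence in T cells is preliminary, so start with a pilot.

1. Dilute 3% methylcellulose, roughly 56 kDa, to 0.1–0.8% and measure the viscosities at 37°C.
2. Split one donor's cells between normal medium and final viscosities of 2, 3 and 5 cP, counting all added liquid. Expect an intermediate optimum.
3. Give every well the same low vector dose. Skip commercial enhancers, which in NK cells are weaker and contribute nothing extra.
4. Wash after 24 hours.
5. Count viable sensor-positive cells on day nine and check their calcium responses.

Confirm any gain in two more donors before committing the vials.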